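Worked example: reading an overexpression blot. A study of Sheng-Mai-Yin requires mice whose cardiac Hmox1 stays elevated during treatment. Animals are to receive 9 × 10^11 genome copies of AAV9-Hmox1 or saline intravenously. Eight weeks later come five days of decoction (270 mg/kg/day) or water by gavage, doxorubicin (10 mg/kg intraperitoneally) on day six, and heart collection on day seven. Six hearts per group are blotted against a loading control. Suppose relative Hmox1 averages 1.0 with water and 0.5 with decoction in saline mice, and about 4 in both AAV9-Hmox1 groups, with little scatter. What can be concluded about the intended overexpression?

Your comparator is saline, so it is worth asking whether the vector itself could have raised Hmox1, which is a stress-responsive protein. To explain this blot, capsid or vector DNA would have to sustain a fourfold elevation about nine weeks after injection, over controls that also received doxorubicin. Innate responses to AAV generally subside within days, and this is an ordinary systemic mouse dose, whereas AAV9 expression in the heart persists for months. The transgene is much the likelier source. A control vector would help when attributing later changes in cardiac injury to Hmox1, but you don't need one to establish that the protein is elevated.

The matching values of about 4 might also raise the thought of signal saturation hiding a decoction effect. A fourfold range is manageable on a properly exposed blot, and saturation of the Hmox1 bands would understate the overexpression. It would matter only if you claimed that the decoction has exactly no effect in vector-treated mice.

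You can conclude that the intended overexpression was achieved and was still present at the end of treatment. Cardiac Hmox1 is about fourfold above the matching saline group with water (4 versus 1.0) and eightfold above it with decoction (4 versus 0.5). The decoction halves Hmox1 in saline mice but does not detectably lower it in vector-treated mice, as expected for a transgene outside the gene's normal regulation. The model is suitable for testing whether the decoction's effects depend on lowering Hmox1.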